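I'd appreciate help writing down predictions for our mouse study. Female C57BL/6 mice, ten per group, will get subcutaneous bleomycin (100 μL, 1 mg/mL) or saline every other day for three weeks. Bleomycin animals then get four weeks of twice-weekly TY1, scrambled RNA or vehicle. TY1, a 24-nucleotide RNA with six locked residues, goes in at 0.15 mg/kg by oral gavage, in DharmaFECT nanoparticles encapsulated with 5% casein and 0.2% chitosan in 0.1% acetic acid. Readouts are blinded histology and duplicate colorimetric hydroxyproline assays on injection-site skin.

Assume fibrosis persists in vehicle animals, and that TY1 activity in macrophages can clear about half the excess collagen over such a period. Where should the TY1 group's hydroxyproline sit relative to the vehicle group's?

The oral route stands out, since each mouse gets only about 3 μg of RNA, and naked RNA would mostly be digested. To erase the effect, the gut would have to keep active TY1 from reaching macrophages, and your formulation works against that. Casein clots in stomach acid and shelters its cargo, chitosan promotes mucosal contact, the lipid aids cell entry, and locked residues slow nuclease attack. Intestinal phagocytes also sample particles, so a macrophage-directed RNA need not reach high plasma levels. That makes your assumed activity a reasonable working prediction, though its size is less certain than its direction.

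I would therefore put TY1 hydroxyproline below vehicle, roughly halfway down to the saline level, with scrambled RNA close to vehicle. Only the excess collagen is halved. For illustration, if saline skin is 100 and vehicle skin is 200 per equal-area punch, TY1 should be about 150, or 25% below vehicle. Histology should agree, showing a dermis that is thinner than in vehicle animals but still thicker than normal.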